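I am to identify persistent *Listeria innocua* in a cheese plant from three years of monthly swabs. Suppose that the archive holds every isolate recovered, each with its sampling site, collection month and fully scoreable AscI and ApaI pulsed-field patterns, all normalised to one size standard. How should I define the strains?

Combining the enzymes makes two successful tests a condition of being counted. Such conditions mislead when some genuine cases cannot meet them, as when true partners in a protein complex are rejected because antibody capture recovers them together in only one direction. In *L. innocua*, entire clones can give no usable ApaI pattern, so a resident can vanish from the analysis.

But that needs isolates lacking a profile. Here every isolate recovered has both, and nobody has filtered the archive beforehand. The requirement excludes nothing.

I'll use ordinary two-enzyme pulsotypes, grouping isolates that are indistinguishable with both AscI and ApaI. I'll fix the persistence threshold in advance at recurrence over at least six months, then list each qualifying type with its sites and time span.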